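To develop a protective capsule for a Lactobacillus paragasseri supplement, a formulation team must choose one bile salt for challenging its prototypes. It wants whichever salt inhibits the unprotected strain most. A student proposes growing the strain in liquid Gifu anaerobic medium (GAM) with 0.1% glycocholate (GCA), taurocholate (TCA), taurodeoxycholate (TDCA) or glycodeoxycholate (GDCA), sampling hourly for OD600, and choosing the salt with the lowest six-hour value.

Question 1. Why might this proposal select the wrong challenge?

Answer. The 0.1% GDCA culture can stiffen gradually until it cannot be sampled. Its final value could be too high or too low, even after blanking, so the capsule work would rest on an invalid ranking.

Question 2. Which concentrations allow a complete time course?

Answer. Use 0.05% GDCA and 0.1% of the others. TDCA needs no reduction, although its deoxycholate core matches GDCA's. Because evidence on solidification is scant, confirm flow beforehand by tilting and pipetting inoculated and cell-free tubes hourly for six hours. Lower and recheck any dose that thickens.

Question 3. How should the team then choose?

Answer. It should also run all four salts near 1 mM, roughly 0.05% for GDCA, so that doses are comparable. The lowest blank-corrected value of 100 × treated OD600 / bile-free OD600 identifies the strongest inhibitor, and colony counts establish whether it kills. Tolerance of more GDCA should be measured on MRS agar at about 0.1–0.75%, incubated anaerobically for five days.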